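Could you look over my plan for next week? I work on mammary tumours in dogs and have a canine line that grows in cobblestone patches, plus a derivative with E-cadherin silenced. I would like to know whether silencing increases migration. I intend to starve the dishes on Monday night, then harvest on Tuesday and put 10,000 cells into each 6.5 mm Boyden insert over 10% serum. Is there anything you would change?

Yes, put the cells into the inserts on Monday, at 40,000 each. Your current plan leaves controls scattered and stripped of junctions, so they could migrate just like silenced cells. Wash them and give them 12 hours to reconnect on the membrane, with no serum, insulin or IGF1 above or below. On Tuesday, lift the inserts into the serum wells, then fix after 6–24 hours and compare counts. I am extrapolating from melanoma, so check that spare controls are healthy and show E-cadherin between neighbours at transfer.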